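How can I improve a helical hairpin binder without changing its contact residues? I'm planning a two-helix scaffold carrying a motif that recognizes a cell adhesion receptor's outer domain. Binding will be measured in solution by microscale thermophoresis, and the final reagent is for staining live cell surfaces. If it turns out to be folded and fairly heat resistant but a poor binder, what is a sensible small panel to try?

Try a panel of single disulfides covering the whole length of the hairpin. The usual choice is to brace the motif and ignore the rest, especially when the fold is already stable. However, a crosslink far from the motif can increase apparent affinity more than tenfold and do better than one beside it, even when the starting protein melts near 70°C. The evidence comes from one far-end pair in a designed three-helix bundle. For a hairpin, treat that location as a candidate to test.

1. Inspect the interface. Restore any missing essential contact and remove clashes, since a crosslink cannot do either job.

2. Find pairs of positions at suitable bonding distance, with beta carbons roughly 4 Å apart, that leave the receptor contacts alone.

3. Choose pairs near the motif, at intermediate positions and far away. Above all, include one that joins the far ends of the two motif-bearing helices through scaffold residues only. Put just one pair in each construct.

4. Allow the bonds to form, purify the monomers and check them on a non-reducing gel. Added cysteines can mispair or link two molecules. Keep DTT and TCEP out of the assay buffer.

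5. Run a full concentration series for every variant and the parent, with the natural ligand as positive control. Include any variant you added merely for shelf life. Don't filter by heat resistance, because a design can remain helical at 90°C without binding.

6. If the natural ligand gives no curve, troubleshoot the assay. If it binds but no variant improves, verify bond formation, for example with a free-thiol assay, then try new sites or redesign.

Thermophoresis already gives you a solution affinity, whereas a number from a sensor surface would need that confirmation. Even a rescued graft may bind much more weakly than the natural ligand, so compare it with what your staining requires, and take the tightest monomer into the cell experiments.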